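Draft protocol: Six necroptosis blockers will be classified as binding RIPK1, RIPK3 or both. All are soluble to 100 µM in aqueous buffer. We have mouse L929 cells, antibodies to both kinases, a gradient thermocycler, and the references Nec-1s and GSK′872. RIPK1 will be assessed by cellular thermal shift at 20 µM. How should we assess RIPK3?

Comments: Precipitation is unlikely so far below the solubility limit. Reusing the cellular assay, though, would make detection depend on a consequence of binding, and consequences can fail to follow. In fission yeast, a nuclease cutting near a dispensable chromosome end looks inactive in a killing assay, because cells acquire a new end and live.

Here, binders that don't stabilize RIPK3 would be misfiled as RIPK1-selective. GSK′872 itself binds purified RIPK3 but, for unknown reasons, doesn't detectably shift the endogenous protein, so it can't be a cellular control.

1. Mix 6–12 µg recombinant mouse RIPK3 kinase domain with SYPRO Orange in 25 µl.
2. Titrate compounds threefold down from 30 µM, including vehicle and 30 µM GSK′872.
3. Heat from 25 to 80 °C at 1 °C per minute.
4. Confirm by kinase assay, accepting negatives only where GSK′872 responds.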